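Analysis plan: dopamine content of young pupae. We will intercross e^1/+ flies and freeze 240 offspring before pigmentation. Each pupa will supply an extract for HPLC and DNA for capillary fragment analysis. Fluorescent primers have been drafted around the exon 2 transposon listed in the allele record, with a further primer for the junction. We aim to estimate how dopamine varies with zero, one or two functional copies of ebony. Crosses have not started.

The primer positions come from an allele record, with no confirmation in our own flies. This matters because e^1 can produce a wild-type-sized fragment across the listed site. Homozygotes would then be scored as wild type, or as heterozygotes if a junction amplified, blurring the dopamine comparison. Findings vary among laboratories, so we will first run dark homozygous adults. A wild-type-sized peak will disqualify the drafted assay.

Because our question only requires loss of function, we will base the crosses on e^11, which has a confirmed deletion of about 500 bp. We will locate it with overlapping amplicons, sequence the shortened product, and place primers beyond both breakpoints. A 750 bp wild-type fragment will correspond to a mutant fragment near 250 bp, and our size standard must cover both.

Short fragments can dominate, so known heterozygous pupae must show both peaks with our extraction. Offspring calls should approach 1:2:1. Any confirmation of gene product loss will use a western blot, since e^11 lacks detectable Ebony protein even though its mRNA can be elevated.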